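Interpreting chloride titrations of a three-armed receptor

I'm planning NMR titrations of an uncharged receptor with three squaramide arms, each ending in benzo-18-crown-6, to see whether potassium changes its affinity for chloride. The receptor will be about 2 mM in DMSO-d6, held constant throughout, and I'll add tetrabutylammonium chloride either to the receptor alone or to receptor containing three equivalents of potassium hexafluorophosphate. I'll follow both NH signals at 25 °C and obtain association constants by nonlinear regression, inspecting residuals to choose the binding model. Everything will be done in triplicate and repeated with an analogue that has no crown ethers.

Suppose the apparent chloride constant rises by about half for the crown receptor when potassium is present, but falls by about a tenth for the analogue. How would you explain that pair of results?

Potassium can have two opposing effects. When held in a crown, it attracts chloride electrostatically and may strengthen the neighbouring squaramide hydrogen bonds. When free in solution, it competes for chloride by ion pairing, while the added salt slightly lowers chloride activity. The analogue experiences only these unfavourable effects. With 6 mM potassium, an ion-pairing constant of roughly 20 M⁻¹ would explain its entire 10% fall, although such a small change may also approach the fitting uncertainty.

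The counterions could conceivably bind the receptor and distort the comparison. However, hexafluorophosphate is a very weak hydrogen-bond acceptor competing with about 14 M DMSO, and tetrabutylammonium is too bulky to bind the crown appreciably. Hexafluorophosphate competition would also lower the chloride constant, so it could not explain a 50% rise. Tetrabutylammonium is present in both titrations, making a substantial contribution from either ion unlikely.

The crowns also remove some free potassium, so the analogue is not an exact measure of the background penalty. That sequestration could at most erase the 10% decrease, and could not raise affinity above the potassium-free value.

The pair of results therefore indicates modest positive cooperativity between crown-bound potassium and squaramide-bound chloride, with weak ion pairing and screening explaining the analogue's decline. The 1.5-fold enhancement corresponds to about 1.0 kJ/mol at 25 °C, a reasonable size in strongly solvating DMSO. It should be reported as an apparent enhancement at three equivalents of potassium, since the crowns will be only partly occupied.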